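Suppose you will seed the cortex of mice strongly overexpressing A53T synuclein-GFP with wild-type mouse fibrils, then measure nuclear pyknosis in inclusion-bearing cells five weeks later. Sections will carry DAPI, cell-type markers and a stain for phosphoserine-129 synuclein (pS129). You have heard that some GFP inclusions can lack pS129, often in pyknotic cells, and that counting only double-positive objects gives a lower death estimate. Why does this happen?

Some can indeed lack it, and the arithmetic follows. Let q be the unstained share, with pyknosis rate a, against b among stained cells. Together they give qa + (1 − q)b. Requiring pS129 leaves b, removing q(a − b).

The biology is unexplained: these objects might be unphosphorylated aggregates, swallowed debris or non-fibrillar GFP condensing as cells shrink.

So mark GFP inclusions blind to pS129 and calculate both fractions per mouse and cell type. Try GFP-defined counting if the negatives raise the estimate, bind an amyloid dye and are not engulfed.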